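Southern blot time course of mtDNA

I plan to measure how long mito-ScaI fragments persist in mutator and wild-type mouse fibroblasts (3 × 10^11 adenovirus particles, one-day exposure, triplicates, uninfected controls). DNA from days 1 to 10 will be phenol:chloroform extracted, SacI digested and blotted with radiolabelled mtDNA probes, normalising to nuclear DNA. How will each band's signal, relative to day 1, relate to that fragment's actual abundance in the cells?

A band's signal depends on the number of molecules loaded, how efficiently they transfer and how much probe each binds. Transfer and probe coverage differ between fragments, but are essentially constant for one fragment across a blot, so they cancel when you divide by its day 1 value. The nuclear signal corrects for loading and puts the result on an approximately per-cell basis. This assumes the usual complete digestion and unsaturated exposure, with each time course on one membrane.

Could the particular sizes or blunt ends of ScaI fragments matter? They might influence how quickly cells degrade them, but the blot would faithfully report that change in abundance. Both genotypes also receive the same enzyme, and each band is compared with itself. Enzyme choice therefore does not alter the relationship you are asking about.

The quantity measured is the amount present at harvest, reflecting any continued cutting, degradation and dilution by cell division. Molecules that have been substantially shortened leave the band, and the uninfected controls identify bands present without ScaI.

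Each band's normalised signal relative to day 1 will therefore be approximately proportional to that fragment's abundance per cell, in both genotypes, until it approaches background. A band at 50% of its day 1 signal means about half as many copies per cell, and one at 10% means about a tenth.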